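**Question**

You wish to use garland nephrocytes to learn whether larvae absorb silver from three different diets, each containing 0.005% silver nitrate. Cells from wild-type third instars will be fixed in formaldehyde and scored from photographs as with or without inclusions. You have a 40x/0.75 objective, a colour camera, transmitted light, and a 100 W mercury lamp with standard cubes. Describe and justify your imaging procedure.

**Model answer**

A yes-or-no score equates unseen with absent. This is unsafe for any deposit whose colour depends on its past illumination, since an unexposed positive can be faint enough to pass as a negative.

Silver inclusions may be only yellowish when first mounted, so a diet could be wrongly reported as preventing absorption. UV turns them permanently brown, probably by chemical reduction, and should be applied to all samples instead of being avoided.

Warm up the mercury lamp and find the cells by transmitted light. Expose each cluster through the DAPI cube for a timed 10 seconds, having confirmed on a spare positive control that this completes the darkening. Then photograph several planes in brightfield with fixed camera settings. Keep the objective, attenuation and field diaphragm identical for all three diets, and take particular care to expose clusters that look empty. Include equally exposed cells from each diet made without silver, which should lack brown granules.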